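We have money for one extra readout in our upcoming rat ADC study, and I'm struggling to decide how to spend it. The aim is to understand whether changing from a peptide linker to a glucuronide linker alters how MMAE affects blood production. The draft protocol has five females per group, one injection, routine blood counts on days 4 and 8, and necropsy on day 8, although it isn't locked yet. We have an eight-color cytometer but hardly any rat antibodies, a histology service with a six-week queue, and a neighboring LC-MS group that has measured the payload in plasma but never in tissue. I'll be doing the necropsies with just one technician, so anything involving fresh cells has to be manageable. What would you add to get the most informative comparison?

I'd add bone marrow histology and, since the protocol is open, dose weekly for four weeks. Early MMAE toxicity seems mainly to track hydrophobicity, while injury from neutrophil proteases cleaving peptide linkers may build slowly, so one injection could miss a linker difference. Take counts on day 4, before dosing on days 8 and 22, and at necropsy on day 29. Choose a dose tolerable on repetition, and compare HIC retention, since hydrophobicity could also explain a difference.

Histology shows whether falling counts reflect depleted marrow and roughly which lineages are affected, with little extra work at necropsy. Flow would need a new antibody panel, and tissue MMAE needs method development and only measures exposure.

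Fix sternums in 10% neutral buffered formalin for about 48 hours, then request decalcification, H&E and blinded grading against vehicle. Book the queue now.

If you can only dose once, move necropsy to day 4 or 5, before rebound, and limit conclusions to acute injury. If recovery matters more, keep day 8. Either way, include absolute reticulocytes.

Make marrow smears from one femur, and freeze weighed marrow from the other, plus plasma, at −80°C for later LC-MS.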